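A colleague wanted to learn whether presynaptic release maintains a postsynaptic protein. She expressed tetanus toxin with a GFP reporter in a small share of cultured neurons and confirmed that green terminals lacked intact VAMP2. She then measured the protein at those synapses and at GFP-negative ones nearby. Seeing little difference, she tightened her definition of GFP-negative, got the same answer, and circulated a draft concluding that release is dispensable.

Using neighbors as controls is customary, but it assumes that a terminal without visible GFP is active. An enzyme can finish cleaving VAMP2 at expression levels the microscope misses. Such terminals survive both of her cutoffs and pull the difference toward zero, so agreement between the analyses offers no reassurance.

She should infect sister cultures side by side with either the toxin virus or its reporter-only counterpart, keeping both sparse. She should then compare synapses at GFP-positive terminals across the groups, on cells that are themselves unlabeled, with coverslips as units and preparations as blocks. Network activity also needs checking, and this comparison alone will not demonstrate synapse specificity.

Her validation covered only the green terminals. Since unseen silencing has only qualitative support from one system, she should measure it. Among bassoon-selected terminals, she needs the VAMP2-negative proportion for unlabeled neighbors (q), green toxin terminals (s) and toxin-free cultures (b). Then (q − b)/(s − b) estimates the share of her controls that were silenced. Her conclusion may be right, but the draft does not yet support it.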